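To verify that a tagged protein enters plant peroxisomes, you purify those little compartments and look for it. You may find almost none, even though the RNA it carries arrives efficiently. Possibly the tag gets it degraded or expelled after entry.

To verify a drug that boosts cellular recycling, you look for more of the marker LC3. But recycling consumes that marker, and in already busy cells a good drug can lower it. Both tests overlook removal.

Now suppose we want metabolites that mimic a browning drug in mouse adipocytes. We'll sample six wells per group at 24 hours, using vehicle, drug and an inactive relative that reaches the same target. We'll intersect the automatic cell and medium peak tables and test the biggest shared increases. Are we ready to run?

Not while we're assuming that anything important must pile up. Like the protein, our metabolite may not linger, and like LC3, it may fall when the drug works. Our filter would reject it twice: for dropping inside, and for being too dilute to list outside.

Such a metabolite can still brown cells when you add it. Export is a possible explanation, on slim evidence. So keep the samples and rewrite the analysis. Retain decreases. Put changes unique to the active drug on top, whatever their size. Then open the raw medium files, integrate every candidate with the threshold off, and advance those that rise there.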